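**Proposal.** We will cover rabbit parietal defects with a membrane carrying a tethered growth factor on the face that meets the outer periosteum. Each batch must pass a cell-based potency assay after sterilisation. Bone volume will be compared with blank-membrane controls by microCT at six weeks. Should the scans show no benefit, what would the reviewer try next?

**Review.** Many would blame sterilisation for inactivating the factor, but your potency assay covers that.

I am more struck that you treat one layer and score them all. Summing regions that respond differently can conceal a vigorous response. Seedlings moved onto the inhibitor fluridone branch more on old root and less on new, so their total can look unchanged.

Untreated bone beneath your membrane could similarly obscure a periosteal gain, though by simple dilution, and you might abandon an active material.

Mouse parietal defects make about 60% of their new bone along the dura, so pooled microCT can miss knockouts made with SMA-CreERT2, which seldom recombines there. Rabbits may differ, so measure the shares in your controls. On central sections, trace new bone separately at the outer surface, leading edge and dural surface, and designate the treated outer surface now as your primary comparison.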